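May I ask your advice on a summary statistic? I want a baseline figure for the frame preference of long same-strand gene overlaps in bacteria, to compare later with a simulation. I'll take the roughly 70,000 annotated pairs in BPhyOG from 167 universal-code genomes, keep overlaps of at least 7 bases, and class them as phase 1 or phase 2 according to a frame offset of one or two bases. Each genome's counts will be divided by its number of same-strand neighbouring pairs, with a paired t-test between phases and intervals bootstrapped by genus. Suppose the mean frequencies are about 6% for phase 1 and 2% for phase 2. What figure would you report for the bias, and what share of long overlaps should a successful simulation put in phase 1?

Your two frequencies share a denominator within each genome, so the normalization favours neither phase. The ratio of their means does give more weight to overlap-rich genomes, but that will cancel in the comparison if you summarize the simulation the same way over matching genome compositions.

Annotation error need not cancel, because your real genes were predicted whereas simulated ones are known exactly. Spurious genes or misplaced starts could favour one frame. To erase the difference, though, two thirds of your phase 1 overlaps would have to be false, with no losses from phase 2. That is implausible as a general error rate. If, for illustration, a tenth of all long overlaps were false and all fell in one phase, the true phase 1 share would still be about 72% or 83%. Errors could therefore shift the figure modestly without removing the bias.

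I would report a threefold preference for phase 1, with the underlying 6% and 2% frequencies and a genus-bootstrapped interval for the ratio. A successful simulation should put about 75% of long overlaps in phase 1, since 6/(6 + 2) = 0.75, using the same seven-base cutoff, phase definition and weighting.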